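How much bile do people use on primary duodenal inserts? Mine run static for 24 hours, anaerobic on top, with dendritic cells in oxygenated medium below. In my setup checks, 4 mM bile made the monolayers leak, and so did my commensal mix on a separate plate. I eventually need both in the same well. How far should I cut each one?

Try them together before cutting either. Fasted-level bile and commensals can offset each other's damage under hypoxia, so two failing controls do not predict a failing combination. Keep your inoculum, dendritic cells and oxygen settings, and cross 0, 2, 4 and 8 mM bile with bacteria present or absent. Use the dose nearest 4 mM where the combination is as viable and tight as hypoxic wells receiving neither, whatever happens with each alone. Weaker bile may let bacteria overgrow. Data on this are sparse, so verify it for your donor and mix.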